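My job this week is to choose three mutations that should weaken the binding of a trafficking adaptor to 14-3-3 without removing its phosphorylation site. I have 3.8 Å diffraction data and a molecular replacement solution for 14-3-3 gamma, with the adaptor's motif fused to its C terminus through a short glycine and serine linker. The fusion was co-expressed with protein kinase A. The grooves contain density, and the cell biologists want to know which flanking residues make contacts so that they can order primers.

Every contact I name depends on which residue carries the bound phosphate. Copying a known complex would simply assume the answer. The kinase can apparently modify a linker serine just before the motif's arginines, and that stretch, read backwards, resembles a normal site. My register would then be about five residues out, with the chain reversed.

So I will list all tail serines and threonines with arginines two or three positions away on either side, and calculate maps without peptide. Next I will measure from each nearby subunit's conserved C-terminal tryptophan, including symmetry mates, to the bound residue, between alpha carbons. A candidate n residues later reaches at most about 3.5 × n Å. A short distance settles nothing, because tethers loop, so I must trace the connection and count its residues. For each groove, I will refine feasible candidates identically in both directions and compare omit density and geometry.

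Evidence for reversed binding is thin, but a linker without serine or threonine would test it. If the models tie, I will label my mutation choices as guesses.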